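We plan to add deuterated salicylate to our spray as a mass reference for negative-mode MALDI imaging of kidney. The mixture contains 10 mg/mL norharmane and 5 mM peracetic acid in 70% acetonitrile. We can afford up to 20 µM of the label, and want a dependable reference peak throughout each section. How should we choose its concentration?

Changing an ingredient in a crystallizing mixture can produce a sharp optimum, if adding more also damages the coating. Peracetic acid probably does this. Its benefit is slight at 1 mM, clear near 5 mM and reversed at 10 mM, so it needs closely spaced trials and crystal inspection.

Your label, however, reaches only about one molecule per three thousand of matrix, and the oxidant stays constant. It is simply a trace analyte whose own peak grows with its amount, with no competing harm to create a narrow window.

Use an ordinary wide series, such as 0.3, 1.25, 5 and 20 µM, on spare kidney sections. Keep the lowest that gives a reliable peak across the tissue.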